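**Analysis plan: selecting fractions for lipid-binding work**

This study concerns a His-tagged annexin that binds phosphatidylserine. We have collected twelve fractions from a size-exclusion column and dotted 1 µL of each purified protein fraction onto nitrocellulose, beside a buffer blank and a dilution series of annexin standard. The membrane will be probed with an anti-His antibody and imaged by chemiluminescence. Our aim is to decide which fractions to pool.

We will block the membrane first, as usual, for one hour in 3% BSA, and then apply the antibodies with washes after each. Blocking ahead of the probe can suppress signal when the spots are lipids, whose small head groups may become covered. In that situation, the test protein goes into the blocker from the outset. Our spots consist of protein, so that concern does not arise. We will subtract the blank from unsaturated spot intensities, compare them with the standards and pool the fractions that form the main peak.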